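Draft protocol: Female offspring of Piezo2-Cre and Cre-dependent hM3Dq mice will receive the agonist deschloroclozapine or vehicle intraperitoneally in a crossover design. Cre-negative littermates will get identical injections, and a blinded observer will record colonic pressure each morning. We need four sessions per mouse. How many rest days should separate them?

Comments: Drug effects unrelated to the receptor are the usual worry, but your Cre-negative group covers those. What concerns me is that one promoter decides where the receptor goes. A promoter picked for one tissue often works in others that the animal cannot do without. Thus fly drivers sold as salivary-specific can kill every larva when used for ablation, probably by destroying other organs.

Here the bystanders are probably lung afferents, and your females may never reach session two. With clozapine N-oxide (CNO), doses that males tolerate cause dyspnea or death in these females, and neither smaller doses nor the intrathecal route has proved usable. I suspect your agonist would do likewise, since it activates the same receptor. Rebuild the schedule around restricted expression.

1. Inject retrograde Cre-dependent hM3Dq virus into the colonic wall of mice carrying only Piezo2-Cre.
2. Reserve two months for expression.
3. Pilot your agonist against 2 mg/kg CNO, monitoring breathing, and set rest days by the return to baseline.
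4. Schedule males as positive controls, because females may not sensitize.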